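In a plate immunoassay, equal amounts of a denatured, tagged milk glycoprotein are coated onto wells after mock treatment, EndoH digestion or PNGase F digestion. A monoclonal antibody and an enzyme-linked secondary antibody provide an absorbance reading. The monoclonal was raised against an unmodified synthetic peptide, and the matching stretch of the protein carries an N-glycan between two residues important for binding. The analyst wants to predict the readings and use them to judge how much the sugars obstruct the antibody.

An antibody in a well reports on the peptide as it exists after digestion, and PNGase F changes that peptide. Each asparagine that loses its glycan becomes a negatively charged aspartate.

In the linear range, background-corrected absorbance can be approximated as A = k × P × E × R. Here k is the detection gain, P is the amount coated, E is the fraction of epitopes exposed, and R describes recognition of an exposed epitope.

The usual prediction is that removing sugar raises E and therefore A. That requires P and R to hold steady. With a new charge between the contacts, R may approach zero, and better exposure cannot compensate. Binding to the immunizing peptide offers no assurance, because that peptide contained asparagine. The procedure follows from separating these terms.

1. Locate occupied sites across and beside the entire epitope, whether or not they are critical contacts. Given the overlap here, plan for PNGase F wells that may read at background.
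2. Predict EndoH wells independently. The asparagine survives with one sugar attached, so R may be preserved. Complex glycans remain uncut.
3. Estimate P in duplicate wells using a tag far from any glycan. Calculate Q = (monoclonal signal / tag signal after digestion) / (monoclonal signal / tag signal after mock treatment).
4. Confirm digestion and recovery on a stained gel, with an enzyme-only lane to identify PNGase F near 35 kDa.
5. Interpret Q as the combined change in E and R. A value near zero with good tag signal indicates lost recognition and cannot show that the antibody needs sugar. If both antibodies fail, check coating. If the stained protein is missing too, suspect loss.
6. To examine R directly, compare equal amounts of synthetic epitope peptides containing asparagine or aspartate.

Support for this effect is sparse, and its mechanism remains a hypothesis. Some antibodies improve after digestion, so Q must be measured for each one.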